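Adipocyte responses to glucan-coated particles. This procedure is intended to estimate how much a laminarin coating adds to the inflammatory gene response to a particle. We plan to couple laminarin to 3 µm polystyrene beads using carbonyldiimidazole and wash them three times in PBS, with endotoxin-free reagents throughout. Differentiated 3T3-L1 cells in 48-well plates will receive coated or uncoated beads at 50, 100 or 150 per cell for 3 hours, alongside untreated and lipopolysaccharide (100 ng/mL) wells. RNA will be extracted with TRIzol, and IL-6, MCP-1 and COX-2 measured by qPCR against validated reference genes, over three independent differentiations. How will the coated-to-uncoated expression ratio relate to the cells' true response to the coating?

The ratio should estimate the fold change that the coating adds to the response to a particle, since both groups receive the same size and number of beads, and endotoxin-free reagents remove the main alternative stimulus.

Toxicity could distort this if the heavier loads killed cells, especially if they did so in only one group. However, 150 beads amount to roughly 2 pL of fairly inert, nearly neutrally buoyant plastic, forming at most about a single layer over a large adipocyte. They settle gradually, exposure lasts only 3 hours, and laminarin is not appreciably cytotoxic, so substantial death is unlikely. Mild stress from bead contact is shared by the uncoated group and would be visible against untreated wells, while the reference genes correct for small differences in cell recovery.

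The ratio will therefore track the true response to the coating at each dose, within the variation between differentiations. Values consistently above 1 indicate added inflammatory expression, and values near 1, with a good lipopolysaccharide response, mean that the coating adds little at 3 hours.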